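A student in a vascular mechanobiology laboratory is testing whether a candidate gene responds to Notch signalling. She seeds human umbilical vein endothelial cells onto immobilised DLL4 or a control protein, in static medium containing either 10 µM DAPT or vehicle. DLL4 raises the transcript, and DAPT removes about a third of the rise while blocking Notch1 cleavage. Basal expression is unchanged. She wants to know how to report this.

She should report that the induction is partly DAPT-sensitive, consistent with a contribution from Notch.

**Question 1. When would a loss of this size be inconclusive because of calcium?**

It would be inconclusive if the stimulus were the Piezo1 agonist Yoda1. DAPT at 10 µM can lower Yoda1-evoked calcium entry by around 30%, so an output could fall without any Notch involvement. That estimate rests on limited evidence. One would then measure calcium with DAPT present and corroborate with the ADAM10 inhibitor GI254023X.

**Question 2. Which fact settles the matter here?**

Her stimulus is immobilised DLL4, which engages Notch directly. There is no Yoda1-evoked entry for DAPT to weaken, so that concern gives her no reason to add calcium recordings.

**Question 3. How should she finish the analysis?**

She should normalise all groups to vehicle-treated cells on control protein and calculate induction as DLL4 minus its matching control. The fraction lost is 1 − (induction with DAPT / induction with vehicle). As usual, naming Notch1 specifically would take a knockdown, because γ-secretase has other substrates.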